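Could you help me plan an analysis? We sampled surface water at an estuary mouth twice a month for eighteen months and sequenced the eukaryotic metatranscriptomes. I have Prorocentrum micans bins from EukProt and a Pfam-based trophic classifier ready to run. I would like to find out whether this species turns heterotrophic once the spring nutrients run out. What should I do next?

Start by making a second set of bins with PhyloDB, leaving your search settings unchanged. Check its coverage of your species and its overlap with EukProt's sources. Genes that a reference lacks look switched off, so your reads could yield a summer transition with one database and none with the other. Classify both sets, omit incomplete profiles and compare month by month. Then examine photosynthesis, carbon fixation and digestive expression in each bin. Claim a predicted transition only where both runs agree and those pathways fit. Otherwise, describe it as unresolved.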